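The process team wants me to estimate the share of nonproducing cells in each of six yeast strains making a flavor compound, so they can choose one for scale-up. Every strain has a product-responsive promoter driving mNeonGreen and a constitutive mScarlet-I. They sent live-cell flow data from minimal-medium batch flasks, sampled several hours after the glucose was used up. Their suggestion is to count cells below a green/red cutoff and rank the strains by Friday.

The sampling time worries me. Once glucose is gone, some yeast acidify sharply, which dims mNeonGreen far more than mScarlet-I despite their similar quoted pKa values. Those cells would fall below the cutoff even with normal production. I could end up ranking strains by acidification, and no shared correction factor would rescue that.

A defensible ranking needs the sensor rebuilt with mScarlet-I as its output and retested with a known stimulus. I'll divide red height by forward-scatter height, using single cells without buds.

I'm only inferring quenching, so I'll grow constitutive green and red controls to the same exhaustion point. I want to see whether green splits, and whether red tracks scatter and stays unimodal once normalized. With mNeonGreen removed, I can add pHluorin2, sample about four and eight hours after exhaustion, and separate pH groups with a two-Gaussian fit to its violet/blue excitation ratio.

Only cells still low in red/scatter are candidate nonproducers, and growth differences could affect even those. For Friday, I'll recommend comparing chemically measured titers and postponing the percentages.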